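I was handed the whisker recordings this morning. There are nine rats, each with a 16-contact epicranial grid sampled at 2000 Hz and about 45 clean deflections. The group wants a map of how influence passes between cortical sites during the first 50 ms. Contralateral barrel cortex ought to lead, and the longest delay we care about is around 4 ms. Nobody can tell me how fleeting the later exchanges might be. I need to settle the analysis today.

The standard move would be to feed all of a rat's trials into one General Linear Kalman Filter with constants of 0.02, but at this rate that can overfit badly enough to lose barrel cortex among false drivers. The joint filter adapts quickly and has many lag coefficients with which to track noise. Small residuals wouldn't warn me, and I can't count on changing the order alone to fix it.

So I'll give each deflection its own fit and let averaging suppress the spurious links. Forty-five should be plenty. I'll stay at 2000 Hz to preserve short exchanges.

Covering 4 ms takes eight lags, and I'll lean toward nine or ten if the information criteria conflict. I need two constants, one for updating the noise covariance and one for coefficient drift. Both can begin at 0.03, within the 0.02–0.05 range.

From each trial's lag matrices A_r, I'll build A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/2000). The influence of contact j on contact k is then |A_kj|² / Σ_m |A_km|², the squared partial directed coherence. Only at that point do I average over trials and our band.

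What would convince me? I'll take barrel cortex's summed outflow at its peak, subtract the second-ranked contact's, and bootstrap that margin over rats. The 95% interval has to clear zero. Separately, I want a physiologically sensible latency and stronger flow to anatomical targets than to equidistant control contacts. Support for these settings is narrow, so I'll rerun with orders and constants on either side.

I must tell the group that my peaks will run somewhat late. Should timing become crucial once we know the timescales, I could fit jointly at 500 Hz after antialiasing, using two lags and constants of 0.02–0.05. Constants near 0.001 might make a full-rate joint fit work, but that is less established and sacrifices the quick tracking.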